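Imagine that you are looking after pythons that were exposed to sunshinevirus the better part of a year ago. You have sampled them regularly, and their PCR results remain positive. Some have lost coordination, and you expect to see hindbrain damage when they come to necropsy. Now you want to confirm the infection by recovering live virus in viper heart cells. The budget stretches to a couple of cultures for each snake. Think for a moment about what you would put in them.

Many of you will have chosen brain, and you would probably grow nothing. In these long infections, the organ with the most consistent lesions is a poor source of culturable virus. So is lung, inclusions notwithstanding. We do not know why, although the immune response may cause some of the brain injury.

Your best prospect is the specimen you rejected as too dirty, the combined oral-cloacal swab. These snakes shed for months, in amounts that rise and fall. You get one necropsy, but you can swab again and again.

So collect into buffered saline every week, and always freeze some. If euthanasia is close, take several swabs and hunt out the old ones. Measure them by qPCR, and for each snake culture the one with the greatest load. Remember that selection above everything else today. Look at the early dates too, because shedding generally runs lower after roughly seven months. I cannot give you a minimum load, as none is established.

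What about bacteria and fungi? You vortex the fluid, clarify it and push it through a 0.45 µm filter, and you put antibacterial and antifungal agents in the medium.

For your second culture, take liver and kidney at necropsy, homogenise them together and clarify the homogenate. Send brain and lung for histology, and freeze your spare material.

Passage at about weekly intervals and watch for syncytia, which are fused cells with many nuclei. Confirm with qPCR on the supernatant, and carry uninfected animals' samples through as controls. Should neither culture grow, return to another high-load swab, because negative tissue does not exclude infection.

Finally, interpret with care. Expect an established infection to keep both swabs and blood positive, with blood sometimes weeks behind. An odd faint swab with negative blood may have come from a cage-mate. A swab isolate proves infectious shedding, but does not tell you what is inside a lesion. And our evidence is modest, so with acute disease, or another host, cell line or virus, culture several specimen types side by side before trusting this order.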